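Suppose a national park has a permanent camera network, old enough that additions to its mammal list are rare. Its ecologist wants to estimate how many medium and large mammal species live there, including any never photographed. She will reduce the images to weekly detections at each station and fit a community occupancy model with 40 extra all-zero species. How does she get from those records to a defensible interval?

A species with occupancy ψ and weekly detectability p escapes J stations over K weeks with probability q = [1 − ψ + ψ(1 − p)^K]^J. Given inclusion probability Ω, an unphotographed candidate belongs to the community with probability Ωq/(1 − Ω + Ωq). Richness is the observed count plus the candidates included. Extensive coverage makes q small for most species, so richness draws can be almost constant.

Now R-hat is approximately √(1 + V/W), where V is the variance among chain means and W the average variance within chains. Chains frozen at different totals give W = 0 and infinite R-hat, so huge values need not mean scarce data. Indeed, for simulated communities in JAGS with a Beta(0.001, 1) inclusion prior, nearly complete surveys fare worst, sometimes despite long runs. Her cameras therefore warrant a check.

Because the ratio hides what each chain did, she should tabulate richness by chain, starting some with all candidates excluded and another with them included, with equal burn-in. She should assess community-level occupancy and detection separately. Prolonged disagreement means reporting the sticking and distrusting the interval. If the community parameters converge and every chain only briefly leaves the observed count, she should publish the distribution with its R-hat.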